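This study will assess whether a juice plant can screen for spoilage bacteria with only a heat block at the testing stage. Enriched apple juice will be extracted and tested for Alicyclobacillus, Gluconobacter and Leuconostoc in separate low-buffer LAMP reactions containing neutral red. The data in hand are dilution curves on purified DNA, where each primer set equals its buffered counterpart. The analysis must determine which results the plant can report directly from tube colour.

A pH indicator changes only when the acid produced overcomes the buffering present, so an unchanged tube can still contain amplified DNA. Missed positives of this kind are known for one Vibrio primer set with xylenol orange in spiked, autoclaved shrimp. We will treat them as a possibility in juice. Because neither purified DNA nor success with another target excludes them, each primer set will be judged separately.

**Samples.** Target-free juice will be spiked in replicate at five tenfold levels, from 1 to 10,000 CFU per 2.5 g. These portions and unspiked controls will undergo the plant's own enrichment and extraction.

**Primary comparison.** Every extract will be read by colour and by buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min) with fluorescence detection. We will define each limit as the lowest level at and above which all replicates are positive. A higher limit by colour will count as a shortfall. Naturally contaminated juice will then be tested both ways.

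**Investigation of shortfalls.** Target DNA will be diluted to near its limit in water and in target-free extract, in triplicate with blanks. Unchanged reactions will be run on 3% agarose in a separate room to contain carryover. Provided the blanks are clean, a ladder will indicate readout failure. Loss of both ladder and colour in extract alone will indicate inhibition.

**Adjustments.** Inhibitory extracts will be diluted or cleaned. For readout failure we will try extending incubation from 75 to 90 min, repeating the limit and negative controls because the benefit is uncertain. Dye titration on strong positives will not count as evidence of a repair.

**Reporting rule.** Until a target is validated, any negative affecting product release will be confirmed. Targets with a shortfall will have all colour negatives retested by buffered LAMP. The plant will report by colour alone only those targets that match the reference in both spiked and naturally contaminated juice.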